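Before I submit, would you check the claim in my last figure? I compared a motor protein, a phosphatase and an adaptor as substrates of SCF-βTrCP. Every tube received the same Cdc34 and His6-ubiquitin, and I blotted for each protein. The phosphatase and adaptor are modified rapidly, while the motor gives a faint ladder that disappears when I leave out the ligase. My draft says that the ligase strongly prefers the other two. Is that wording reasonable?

You can say that the motor is modified in vitro in a ligase-dependent way. The preference needs another experiment. Substrates of one ligase can differ greatly in how well they tolerate His6 on ubiquitin, and your two fast substrates cannot tell you how the motor responds.

Repeat all three with untagged ubiquitin beside the tagged version, matching concentrations and retaining Cdc34. Take several points within the first 15 minutes and continue to 90. On unsaturated substrate blots, divide the remaining unmodified band by its starting value and subtract the result from one. Rank the proteins by how quickly that fraction initially rises with untagged ubiquitin, above the no-ligase background.

If the motor alone accelerates, replace the figure and revise the claim. If everything accelerates similarly, question the tagged reagent generally. If nothing changes, check the motor's folding, binding and degron phosphorylation, and try another E2 before calling it poor.

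There is too little evidence to say how often the tag distorts a ranking, so yours may hold. These reactions will tell you.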